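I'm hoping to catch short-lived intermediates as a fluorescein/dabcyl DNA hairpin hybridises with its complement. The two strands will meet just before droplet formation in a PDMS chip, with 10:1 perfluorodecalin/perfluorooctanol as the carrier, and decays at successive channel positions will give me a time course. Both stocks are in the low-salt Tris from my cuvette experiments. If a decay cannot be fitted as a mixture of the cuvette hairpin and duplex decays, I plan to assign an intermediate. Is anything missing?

You need 150 mM NaCl in both streams. At low salt, the hairpin's own decay is distorted in these droplets, which you could mistake for an intermediate. Varying salt in a cuvette won't expose this, because the decay there stays the same. With 150 mM NaCl, hairpin and duplex each match their cuvette decays, giving you sound endpoints. Prepare both strands in 25 mM Tris at pH 7.5, 150 mM NaCl and 0.2 mM MgCl2, aiming for 1 µM labelled DNA after mixing. Confirm that they anneal, then collect your time course in that buffer.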